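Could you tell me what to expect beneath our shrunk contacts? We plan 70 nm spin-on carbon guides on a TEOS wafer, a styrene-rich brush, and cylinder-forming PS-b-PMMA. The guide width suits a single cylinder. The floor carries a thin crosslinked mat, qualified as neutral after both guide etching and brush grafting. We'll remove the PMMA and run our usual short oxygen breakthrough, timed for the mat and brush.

You needn't fear multiple cylinders at that width. Your walls and floor do differ, which can matter, because a floor that favours the core block gathers a layer of it and stacks the attached blocks on top. On brushed TEOS, which can stay PMMA-wetting while carbon turns PS-wetting, that leaves a PS plug tens of nanometres thick.

But this requires a floor that prefers PMMA, and yours is neutral in the very state that the polymer will meet. Expect the cylinder to reach down to the coating with little or no residue, as simulations of neutral floors also predict. Keep your short breakthrough, with a little overetch for any thin residue, and confirm that the oxide holes open, since that prediction still needs checking on a wafer.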